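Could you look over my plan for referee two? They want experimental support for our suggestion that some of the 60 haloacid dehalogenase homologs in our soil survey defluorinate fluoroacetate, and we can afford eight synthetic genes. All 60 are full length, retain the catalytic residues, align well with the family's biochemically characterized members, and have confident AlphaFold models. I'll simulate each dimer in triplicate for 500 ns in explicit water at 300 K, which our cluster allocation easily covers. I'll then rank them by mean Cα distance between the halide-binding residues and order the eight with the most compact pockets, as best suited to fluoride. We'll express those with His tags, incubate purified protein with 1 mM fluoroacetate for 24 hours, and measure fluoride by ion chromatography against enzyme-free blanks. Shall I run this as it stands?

The assay looks suited to the referee's request. Longer incubation helps slow enzymes but also accumulates background, and fluoroacetate is stable enough that 24 hours with blanks is reasonable. Even 5% conversion gives 50 µM fluoride, normally easy to measure by ion chromatography. Truncations and poor starting models are also unlikely problems, given your sequences and predictions. Longer simulations would improve sampling while allowing more drift, and triplicate 500 ns runs are a sensible compromise.

What gives me pause is taking the most compact eight. A wide pocket should stabilize the small departing fluoride poorly, so tightening it plausibly helps. Tighten it further, though, and it may exclude the substrate or misalign it for attack by the aspartate. In a simulation without substrate, the smallest distances could also belong to collapsed or closed sites. And Cα spacing says little about where the side chains point, so bulky residues on a wide backbone can make the smaller cavity. Nothing you've described tells us whether your lowest values would be near the optimum, beyond it, or unrelated to activity. Replicates would make the ranking precise without settling that.

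This matters because all eight genes depend on the same untested score, and eight negatives would say little about the other 52. Fortunately, your sequences align well with characterized members, the family includes both defluorinating and non-defluorinating enzymes, and you have computing time to spare.

So I wouldn't run it quite as it stands. First put characterized enzymes of both kinds through the identical simulation and scoring. If the distance separates them, order the eight that best match the active range, whether or not they are the smallest. If it doesn't, choose by overall and active-site similarity to known defluorinators, spread across clades. I'm confident that comparison is worth doing before ordering, although compactness may yet prove a useful predictor.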